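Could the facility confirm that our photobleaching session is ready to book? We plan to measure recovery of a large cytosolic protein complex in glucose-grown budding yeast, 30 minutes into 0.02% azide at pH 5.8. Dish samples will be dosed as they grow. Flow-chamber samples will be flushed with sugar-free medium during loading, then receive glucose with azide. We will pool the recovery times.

You would be pooling cells with different feeding histories, which can go on shaping behaviour after conditions become identical. For instance, yeast's ADH2 promoter is strong in cells grown on ethanol, but weak when they reach ethanol by exhausting glucose.

Your flush may make chamber samples recover faster, leaving an average that describes neither group. For tracked mRNA–protein particles, direct azide slows diffusion by about 60%, versus 30% after washing, possibly through unequal cytosolic acidification.

For your complex this remains a suspicion, so book a pilot. Compare direct and washed delivery from one culture in the same chamber type, with untreated and washed-then-refed controls. Then fix one route for every sample.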